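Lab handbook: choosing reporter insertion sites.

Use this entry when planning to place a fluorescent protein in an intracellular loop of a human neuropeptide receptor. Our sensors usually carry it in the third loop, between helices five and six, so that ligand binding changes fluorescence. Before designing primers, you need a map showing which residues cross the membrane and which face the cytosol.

1. Take the map from Swiss-Prot or CCTOP. This is the most important step. CCTOP combines ten predictors and weights experimental evidence heavily, including evidence from close homologs. Either source gives seven helices for around 90% of human G protein-coupled receptors (GPCRs). OCTOPUS and MEMSAT-SVM, despite good general scores, manage about half on one human GPCR set as run in one pipeline. A miscount can put your reporter in the wrong loop.

2. If running predictions, remove any transit or signal peptide. After removing a signal peptide, constrain the new N-terminus to be non-cytosolic. This is a workable preparation, though it has not been shown to improve counts. Look over the cuts, because signal peptides can be missed or falsely called.

3. Test any single predictor here before adopting it. Other labs' results disagree, even over whether HMMTOP beats TMHMM, and nobody knows why. Run both, plus one or two others, through our pipeline on about 50 full-length GPCRs with well-supported counts. Cover the large subfamilies and include peptide receptors.

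4. Accept a tool for counting helices in unannotated receptors if it matches about 90% or more with no weak subfamily. A good average could otherwise hide failures in the receptors we use. If it falls short, examine settings, trimming and output parsing on a few failures, since the fault might be ours. Return to step 1 if errors remain.

5. Inspect unusual counts, and give extra attention to CCTOP reliability scores under about 85%. Expect a sizable minority to be flagged. The cutoff is a general guide whose value within one family is unknown.

6. Align your receptor with a well-characterized relative, because a count of seven does not confirm the loop positions. Once the map and alignment agree on the stretch between helices five and six, design your primers there.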